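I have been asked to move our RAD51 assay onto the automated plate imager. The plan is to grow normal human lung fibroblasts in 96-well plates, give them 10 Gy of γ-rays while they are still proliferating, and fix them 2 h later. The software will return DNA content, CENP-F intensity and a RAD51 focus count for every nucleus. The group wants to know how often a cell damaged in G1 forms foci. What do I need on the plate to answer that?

The natural first move is to gate on 2N, CENP-F-low nuclei and count the positives. But that gate tells me where a cell is at fixation, and my question concerns where it was two hours earlier. At this dose and time, fibroblasts irradiated before division can pass through mitosis and arrive in G1 with RAD51 foci. The parents may escape G2 arrest or may already be mitotic, so I cannot lean on the checkpoint.

Imaging more nuclei would only measure the mixture more precisely. A better CENP-F threshold would not recover the history, and a short EdU pulse would miss parents that had finished S phase. I need wells in which nothing divides, so I will proceed as follows.

1. I will seed matched wells for nocodazole and vehicle, on both an irradiated plate and a sham plate.
2. I will add nocodazole at 50 ng/mL 1 h before exposure and leave it in until fixation 2 h afterward.
3. I will stain all wells for CENP-F, RAD51 and DNA, and analyze them with the same settings.
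4. I will inspect the blocked wells to confirm that anaphases and telophases are gone and that S/G2 RAD51 foci are intact. If either check fails, I will try another mitotic inhibitor or live tracking.
5. If early S cells or cells slipping out of arrest could enter my gate, I will try keeping EdU present throughout and accepting only EdU-negative, CENP-F-low, 2N nuclei.
6. I will compare the RAD51-positive share of G1 nuclei with and without the drug, reading each against its sham.

Once the block passes its checks, it decides what I report. An unchanged signal means that carry-over is negligible in our conditions. A partial fall lets me credit G1 with at most the remainder. If the signal vanishes, I will report it as carry-over and keep the block in our plate layout.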